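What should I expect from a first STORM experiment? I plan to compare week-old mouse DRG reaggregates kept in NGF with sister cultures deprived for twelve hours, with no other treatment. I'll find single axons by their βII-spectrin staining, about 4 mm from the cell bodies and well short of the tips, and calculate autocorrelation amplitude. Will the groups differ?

Best answer: People will warn that healthy axons can appear poorly periodic, but that concerns proximal regions, and you are sampling distally.

A subtler issue is that you locate axons with the very protein under test. That skews a comparison if one condition strips the protein away, since the stripped parts never get imaged. It happens with 10 µM jasplakinolide, which keeps most regions periodic but leaves spectrin-free stretches, so that coverage needs its own measurement.

You have no drug, though, and you stop at twelve hours. At that stage, withdrawal changes neither spectrin intensity nor coverage, so deprived axons are as easy to find as fed ones.

Go ahead as planned. Autocorrelate 1,900 nm segments, average per axon, and subtract the trough near 95 nm from the peak near 190 nm. Expect a lower amplitude after withdrawal, reflecting spectrin that is still present but disordered.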